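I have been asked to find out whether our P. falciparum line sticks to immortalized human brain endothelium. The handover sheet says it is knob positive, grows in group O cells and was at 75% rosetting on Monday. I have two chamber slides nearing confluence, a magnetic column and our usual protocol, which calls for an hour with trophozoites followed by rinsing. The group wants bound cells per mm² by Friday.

Trophozoites would arrive already in rosettes, which probably mask their surface. The column won't help, because purified infected cells aggregate with each other. I need contact before rosettes form, so I'll add unpurified, synchronized rings at 5% parasitemia and 1% hematocrit, without heparin, and coculture overnight until pigment appears. The attachment is weak, so instead of rinsing I'll support the slide face down in warm, bicarbonate-free RPMI for 30 minutes, then fix, stain and count. Labs report mixed results, so I'll check against a trophozoite start, with binding and nonbinding controls washed identically.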